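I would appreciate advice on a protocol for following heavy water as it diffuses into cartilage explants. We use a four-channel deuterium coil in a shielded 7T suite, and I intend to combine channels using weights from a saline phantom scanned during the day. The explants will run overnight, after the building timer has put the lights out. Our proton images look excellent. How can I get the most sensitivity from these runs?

First record a noise reference with the suite's lighting cut off at its circuit breaker. A timer may merely tell the lamps to go dark, leaving their drivers powered and noisy at 46 MHz. Neither excellent proton images nor agreement between lit and unlit scans excludes this.

1. Get facilities to find the breaker, which could be in the technical room. Obtain permission to switch it, and make sure emergency lighting, oxygen monitoring, ventilation and the intercom are unaffected.
2. Load your phantom, close the RF door and fix the gain and bandwidth. Without transmitting, sample noise with lamps lit, timed out and isolated. Do several rounds to separate differences from drift.
3. Examine the four noise spectra and their covariance. For each channel, divide the timed-out standard deviation by the isolated one. If that ratio is R, relying on the timer leaves you 1/R of the SNR.
4. Unless the timer is just as quiet, leave the breaker off for each run. Acquire your phantom weights and prescans that way too, since transferring weights assumes similar noise covariance.

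Support for this comes from a single site, so let your own test establish the benefit.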